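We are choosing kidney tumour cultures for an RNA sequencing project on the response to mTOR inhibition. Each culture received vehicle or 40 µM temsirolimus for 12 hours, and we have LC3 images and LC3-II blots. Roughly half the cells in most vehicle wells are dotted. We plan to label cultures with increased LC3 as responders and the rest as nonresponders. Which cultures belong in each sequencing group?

The grouping depends on what sets LC3-II. It forms at rate F and is destroyed at rate kL, so its level L settles near F/k. If treatment multiplies F by a and k by b, treated/vehicle equals a/b. Whenever b exceeds a, a responder loses signal, which is plausible in cultures already this busy with autophagy.

Before assigning groups, establish each culture's direction with trusted drug at your dose and time. Run vehicle and drug with and without chloroquine. Count a fall as a response if chloroquine prevents it and drug alone abolishes phospho-S6.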